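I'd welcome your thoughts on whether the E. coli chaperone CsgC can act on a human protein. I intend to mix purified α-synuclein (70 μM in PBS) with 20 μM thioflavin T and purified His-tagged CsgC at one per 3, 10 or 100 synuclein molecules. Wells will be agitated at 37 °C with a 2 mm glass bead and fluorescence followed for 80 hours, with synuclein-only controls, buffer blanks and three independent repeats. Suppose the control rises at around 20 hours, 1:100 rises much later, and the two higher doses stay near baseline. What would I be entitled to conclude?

In these wells, α-synuclein repeatedly meets the bead, plastic and air interface, forms nuclei, and joins fibrils that agitation breaks into new seeds. Thioflavin T brightens on binding those fibrils, so CsgC could lower the signal by affecting either assembly or detection.

Simple dye sequestration fits poorly. CsgC is present at about 23, 7 and 0.7 μM against 20 μM dye, so the two lower doses could not plausibly remove most of it. Quenching or competition for fibril sites would mainly reduce the height of the curve, whereas a much later rise at one CsgC per hundred synucleins points to slower assembly. Masking is harder to exclude at the highest dose, but is unnecessary to explain the trend. Pelleting endpoint samples and measuring soluble synuclein would check it.

CsgC itself endures days of warmth and agitation and might unfold or adsorb to surfaces. It is a compact, disulfide-stabilized protein, however, and losing active material would tend to understate inhibition. Competition for nucleating surfaces could contribute, so an unrelated protein at matched concentration would be useful before claiming specific recognition, although synuclein is itself strongly surface-active and in hundredfold excess at the lowest dose.

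The supported conclusion is that CsgC inhibits amyloid formation by human α-synuclein in vitro, in a dose-dependent and substoichiometric manner, delaying it at 1:100 and keeping it near or below detection for 80 hours at 1:10 and 1:3. This does not identify the step affected, show that synuclein remains monomeric, or establish an effect in cells.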